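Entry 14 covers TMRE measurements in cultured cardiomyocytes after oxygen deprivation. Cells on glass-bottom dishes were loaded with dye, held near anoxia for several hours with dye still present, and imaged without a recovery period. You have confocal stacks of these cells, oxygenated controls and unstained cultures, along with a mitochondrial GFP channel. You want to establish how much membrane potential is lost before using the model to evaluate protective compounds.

TMRE fluorescence after hypoxia does not necessarily all represent membrane potential. In worm muscle, including wild type, severe hypoxia produces mitochondrial protein aggregates that take up the stain as bright puncta. Averaging them in can make depolarized mitochondria seem healthy, and brightness thresholds or maximum projections give them still more weight.

This evidence comes from worms, so examine your cardiomyocytes first. Use unsaturated stacks sharp enough to show structure within mitochondria, and search for compact spots brighter than the organelle around them. If there are none, measure as usual without exclusion. If they are present, use this procedure.

1. Subtract a single background value obtained from matched unstained cultures.
2. Build an inclusive mitochondrial mask from GFP in each focused slice, so that organelles with weak TMRE still contribute.
3. Have someone mark spots in coded images. Adjust a detector's size, roundness and local contrast limits to agree with those marks, and apply it unchanged to all dishes.
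4. Enlarge the detections by roughly one optical resolution width and delete them from the mask. This is the essential correction.
5. Record the median TMRE intensity left in each cell, relative to oxygenated controls from the same day.
6. Give puncta per field and the fraction of area deleted as separate outcomes. Use projections only for the count.

Verify the result before screening compounds. Control overlays should lose little area, and FCCP should abolish most of the retained fluorescence. Record what FCCP does to the puncta too, since neither their binding target nor their dependence on potential is known. Stressed cells can contain fragmented mitochondria that remain polarized, so compare detections with an aggregate reporter before calling them aggregates. Lastly, calculate the treatment effect with and without deletion and over a range of detector limits. This shows how much the correction matters in your cells.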